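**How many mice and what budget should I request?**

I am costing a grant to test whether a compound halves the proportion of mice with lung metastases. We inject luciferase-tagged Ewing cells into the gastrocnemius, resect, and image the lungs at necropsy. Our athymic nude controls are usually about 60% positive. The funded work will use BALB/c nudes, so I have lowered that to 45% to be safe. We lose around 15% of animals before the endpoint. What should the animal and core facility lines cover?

Put lung histology for every mouse in the budget, and calculate your numbers from that endpoint.

Your 60% is the metastasis rate multiplied by the chance that the camera detects an affected lung. That chance depends on lesion size, which can change sharply with the host. In BALB/c nudes, plan for hardly any luminescent lungs, even with micrometastases in 50–60% of controls. Your 45% assumption could buy two entirely dark groups and hide a drug that works.

Cost the work in this order.

1. **Fund a pilot.** Use about ten untreated BALB/c nudes, with an athymic group if affordable. Support for this strain difference is narrow and other labs report mixed results, so verify it with your line.
2. **Match the surgery.** Resect at 0.8–1 cm³ and record how long that takes. A delay suggests that metastases may be smaller. Don't count on longer follow-up to recover the light.
3. **Process all lungs.** Image them, fix even the dark and healthy-looking ones, and examine evenly spaced H&E sections. Record incidence, focus count and lesion size separately. Allow for a human tumor marker stain on ambiguous foci.
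4. **Check both readouts.** Imaging sensitivity is the number positive by both methods divided by the number positive by histology. Cut extra levels from negative blocks, and tighten the spacing if more foci turn up.
5. **Calculate the arms.** With histological incidences a and b, and m = (a+b)/2, use n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². This gives 80% power at two-sided 5% significance. Halving 60% needs about 42 evaluable mice per arm, while halving 50% needs about 58.
6. **Allow for losses.** Dividing by 0.85 gives 50–69 per arm.

Request 100–138 mice plus the pilot, with embedding, sectioning and slide reading for all of them. If the proposal depends on imaging, cost it in the strain where imaging already works.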